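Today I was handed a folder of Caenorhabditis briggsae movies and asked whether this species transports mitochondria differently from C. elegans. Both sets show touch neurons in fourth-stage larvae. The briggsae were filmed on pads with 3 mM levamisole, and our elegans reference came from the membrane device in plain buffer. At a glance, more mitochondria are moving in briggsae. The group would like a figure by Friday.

A quick bar chart would credit evolution with something the mounting solution might have done. In elegans, that much levamisole about doubles the mobile share, with or without a membrane pressing on the worm. It also lowers anterograde speed, so finding slower runs would not reassure me that the drug merely suppresses traffic.

I don't know whether briggsae responds similarly. The evidence covers little even within elegans, which rules out dividing by two.

What I need most is briggsae filmed in the device without drug, alongside fresh elegans controls. I'll also put briggsae in the device with drug, at the same pressure, and repeat the drugged pads. About 15 larvae per group is a reasonable start. If drug plus device looks like the pads, I'll blame levamisole. If it looks like device alone, I'll suspect the mounting.

I'll use one region, duration, and movement cutoff, then calculate movers over total for each worm and run ANOVA with corrected pairwise comparisons. Speeds get their own panel. Only the drug-free groups will go into the species comparison.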